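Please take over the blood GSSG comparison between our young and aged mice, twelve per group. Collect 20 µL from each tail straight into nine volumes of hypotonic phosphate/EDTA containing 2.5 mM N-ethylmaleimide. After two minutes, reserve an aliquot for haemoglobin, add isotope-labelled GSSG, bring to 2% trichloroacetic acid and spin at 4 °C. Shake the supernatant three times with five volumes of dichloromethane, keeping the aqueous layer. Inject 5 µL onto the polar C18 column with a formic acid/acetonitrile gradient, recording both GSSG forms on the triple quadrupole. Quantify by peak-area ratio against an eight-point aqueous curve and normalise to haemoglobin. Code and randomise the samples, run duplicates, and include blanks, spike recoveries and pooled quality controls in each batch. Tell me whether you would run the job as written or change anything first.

The main threat to a blood GSSG measurement is that reduced glutathione is hundreds of times more abundant, so slight oxidation during handling can swamp the real signal. Acidifying oxyhaemoglobin promotes exactly that oxidation. We therefore need the thiols blocked before the acid arrives, and collecting straight into N-ethylmaleimide gives us the right order.

Is there enough reagent? We have 180 µL at 2.5 mM, or 450 nmol. As rough estimates, the blood brings 20 to 30 nmol of glutathione and 100 to 200 nmol of accessible protein thiols, mostly on mouse haemoglobin. That leaves about a twofold excess or better. At the near-neutral pH of ordinary phosphate buffer, glutathione is alkylated within seconds to tens of seconds, so two minutes should suffice. Lysis gives immediate access, EDTA restrains metal-catalysed oxidation, and the same reagent inhibits glutathione reductase, limiting loss of GSSG.

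Next we can follow the analyte through the cleanup. Dichloromethane removes leftover N-ethylmaleimide, but very polar GSSG stays in the upper aqueous layer. By then the glutathione is already capped, so removing the excess does not reopen the oxidation problem. The labelled standard goes in before precipitation and tracks subsequent losses and volume changes. Residual trichloroacetic acid could suppress ionisation, but both GSSG forms should be affected alike, which justifies the aqueous curve, and spike recoveries will test that. Roughly micromolar GSSG in blood would put around half a picomole on the column, comfortably within reach of a triple quadrupole.

Finally, aged mice may be mildly anaemic, which would distort a comparison per volume of blood. Most blood glutathione sits in red cells, so haemoglobin is a sensible denominator, and we reserve that aliquot from the same lysate before acid destroys it.

I would run the job as written. I am fairly confident that the risks of artificial oxidation, extraction loss and matrix bias are adequately controlled, and none gives us a reason to change the method.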